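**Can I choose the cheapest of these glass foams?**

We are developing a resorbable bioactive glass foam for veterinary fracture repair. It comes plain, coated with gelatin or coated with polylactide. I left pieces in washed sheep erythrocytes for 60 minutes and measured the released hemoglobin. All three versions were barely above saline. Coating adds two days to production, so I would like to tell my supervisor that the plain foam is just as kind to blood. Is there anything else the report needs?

**Best answer**

It needs a 24-hour measurement. Bioactive glass goes on releasing ions and shifting the pH long after your assay ends. Foams that tie at 60 minutes may be far apart the next day, with one sparing the cells and another destroying a substantial share. You could be dropping a coating before it has had a chance to show its value.

1. Set out three tubes per foam for 1 hour and another three for 24 hours. Use blood from several sheep if possible.
2. Load them identically. Try 90 mg of foam in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline, treating this as an unvalidated starting recipe.
3. For each time, include cells in saline (negative), cells lysed in water (positive) and each foam without cells (blanks). Reusing the early controls would blame your glass for ordinary overnight deterioration.
4. Hold everything at 37 °C. When a set is due, spin down the cells, then respin the liquid to remove glass fines.
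5. Subtract the 700 nm absorbance from the 541 nm absorbance, then subtract the corresponding blank to get A.
6. Work out percent hemolysis as 100 × (A_foam − A_negative)/(A_positive − A_negative), staying within one time point.

Show your supervisor both results, but choose on the 24-hour one. The customary limits are under 2% for non-hemolytic and over 5% for hemolytic, though they were written for short assays.

Record the supernatant pH, and leave each foam in dilute lysate for 24 hours too, because a surface that binds or degrades hemoglobin will look falsely protective. Start again with fresher blood if the saline tubes lyse appreciably. Use less foam if everything lyses almost completely.

The evidence here is narrow and concerns a silicate ceramic, so let your own tubes tell you how glass behaves. They lack plasma and fluid turnover, and probably overstate what an animal would experience.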